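A control that does a little of what the treatment does makes the treatment look weaker.

In yeast, D-serine seems an ideal blank for the life-extending nutrient L-serine, because cells cannot substitute it for that nutrient. At high doses, however, it lengthens survival too, for reasons unknown, and the comparison understates L-serine's benefit.

In tests for damage to red blood cells, plain buffer seems equally safe. Yet it can allow more bursting than a harmless protein solution, probably because protein coats and protects surfaces. That inflated blank can conceal weak activity.

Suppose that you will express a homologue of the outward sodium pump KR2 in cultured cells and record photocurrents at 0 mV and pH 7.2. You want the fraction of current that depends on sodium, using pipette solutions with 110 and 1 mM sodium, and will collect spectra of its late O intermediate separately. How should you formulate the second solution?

Here too the baseline needs a stand-in, and any work that the stand-in does will be subtracted from the answer.

- The replacement cation corresponds to D-serine or plain buffer.
- Current carried by it corresponds to extra survival or background bursting.
- The resulting error is too little sodium dependence, with the remainder perhaps misassigned to protons.

The customary replacement, potassium, can be weakly pumped by KR2 and probably produces a small O signal. Evidence across laboratories is mixed, so test your homologue. Make the baseline with 1 mM sodium plus bulky, non-transported N-methyl-D-glucamine. Compare it with 1 mM sodium plus potassium at equal pH and ionic strength, and titrate potassium if it adds current. Missing O cannot establish proton pumping, because its amplitude need not track transport. Test that by varying pipette pH from 6 to 9 at low sodium, with a known proton pump as a positive control.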